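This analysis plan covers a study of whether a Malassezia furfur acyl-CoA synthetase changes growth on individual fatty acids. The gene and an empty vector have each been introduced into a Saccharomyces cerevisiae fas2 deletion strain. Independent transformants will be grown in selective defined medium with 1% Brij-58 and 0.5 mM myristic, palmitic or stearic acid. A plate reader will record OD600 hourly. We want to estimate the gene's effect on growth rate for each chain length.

The standard Brij-58 assay will be used and interpreted directly. This carrier gives false negatives when lipid-starved M. furfur or M. pachydermatis cells are being fed, and such cultures call for 1% Tergitol NP-40. Here only the gene comes from Malassezia. The growing cells are S. cerevisiae synthase mutants, which take up fatty acids from Brij-58 medium, so no carrier change is needed.

1. Precultures will receive myristic acid and will be washed just before inoculation at equal density. They will not be starved, because most cells of such mutants can die within hours of losing their lipid supply.
2. Every plate will carry both constructs on all three acids, in randomized positions, with shaking at 30°C. The empty vector on myristic acid will serve as the positive control, and inoculated wells with detergent alone will show any residual growth.
3. Each reading will be corrected using an uninoculated well with the same acid. Palmitic and stearic acid wells will be inspected for aggregates, and any exclusions will be recorded before the constructs are compared.
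4. Growth rate will be the fitted slope of ln(corrected OD600) against time over the exponential phase, chosen by the same rule for all wells. Cultures that never exceed the detergent control will be reported as showing no detectable growth.
5. Technical replicates will be averaged, making the independent transformant the unit of analysis.
6. For each acid, the effect will be the mean rate with the gene minus the mean rate with the empty vector, reported with a 95% confidence interval. A model containing construct, acid, their interaction and plate, with transformant as a random effect, will test whether the effect depends on chain length.

Provided that the controls behave as expected, differences will be attributed to expression of the gene in this host under these conditions.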